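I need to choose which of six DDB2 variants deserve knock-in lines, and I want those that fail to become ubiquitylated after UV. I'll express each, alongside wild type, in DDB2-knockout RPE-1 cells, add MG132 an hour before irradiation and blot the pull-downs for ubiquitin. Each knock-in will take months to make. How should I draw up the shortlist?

Settle the MG132 step before ranking anything. Pretreatment suppresses UV-induced ubiquitylation of DDB2 in human cells, so normal variants could look defective. Experience differs among labs, so run your wild-type cells with vehicle or MG132, each with and without UV. Correct the ubiquitin signal for DDB2 recovery and set unirradiated vehicle to 1. If induction is undiminished, the drug can stay. If it weakens, screen all six without it. Then shortlist the variants that respond poorly under conditions where wild type responds clearly.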